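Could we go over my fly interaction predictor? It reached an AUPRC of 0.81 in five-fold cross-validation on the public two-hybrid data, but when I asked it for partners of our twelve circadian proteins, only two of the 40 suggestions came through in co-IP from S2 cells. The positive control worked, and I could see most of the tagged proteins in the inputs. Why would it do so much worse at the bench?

Your cross-validation probably overstates performance on new proteins. In order of likelihood:

1. Random pair splits reward memorising hubs. Hold out whole proteins with their homologues, and compare against a degree-only baseline. This is the quickest test, and a collapse means you should retrain with degree-matched negatives.
2. Balanced test sets inflate precision, since real partners are perhaps one pair in several hundred. Re-evaluate at that ratio, where two in 40 could be respectable enrichment.
3. Co-IP misses many two-hybrid interactions, especially transient ones, and S2 cells lack a running clock. Exclude pairs with missing inputs, then try about ten known pairs to measure your recovery rate.

If the model holds up, retest the 40 by two-hybrid or split luciferase. Otherwise, IP-MS from fly heads is a more direct route to partners.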